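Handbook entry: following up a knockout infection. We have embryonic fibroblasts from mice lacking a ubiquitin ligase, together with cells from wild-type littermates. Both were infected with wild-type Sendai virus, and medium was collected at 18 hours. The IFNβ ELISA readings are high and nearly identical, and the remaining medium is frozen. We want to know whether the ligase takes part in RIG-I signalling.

Matching readings can arise either because the ligase is dispensable or because wild-type Sendai conceals its contribution. The viral interferon antagonists C and V may be responsible, although the mechanism is unsettled and the evidence is limited to TRAF6 in mouse fibroblasts.

1. Infect both genotypes with wild-type and established C- or V-deficient Sendai at matched dose and time. This matters most, because the deficient strains can expose a partial loss.
2. Include Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA. The first is independent of Sendai, and the second brings no viral proteins.
3. Thaw the medium and assay IL-6, because NF-κB can fail while interferon holds up. Confirm any drop with IκBα transcripts.
4. Follow IRF7-dependent IFNα transcripts, meaning subtypes other than α4, and secreted IFNα from early times. IRF3 dimers can look normal despite a defect.
5. Restore the ligase and repeat whichever stimulus exposed a defect, since rescue ties it to the gene.

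Meanwhile, record that IFNβ was unchanged with this virus and dose at 18 hours, and leave the ligase's role open.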